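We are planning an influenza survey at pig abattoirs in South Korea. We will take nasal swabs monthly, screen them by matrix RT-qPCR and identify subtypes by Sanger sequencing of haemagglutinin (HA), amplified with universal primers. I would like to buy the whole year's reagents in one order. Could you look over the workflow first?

Test your HA primers before buying in bulk. With European pig swabs, one universal set is known to leave most positives without readable sequence, even at high viral loads. The lineage-specific pan-HA-SIV pool recovers about two thirds of those, although rarely above matrix Cq 30. Korean viruses may behave differently with either set.

1. Choose about eight swabs below Cq 28 that represent your local lineages. Add positive and no-template controls.
2. Amplify them with your universal primers and usual programme.
3. In parallel, use the pool's pairs for avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Each 25 µL one-step SuperScript III/Platinum Taq reaction takes 5 pmol of each primer.
4. Give the pool 30 min at 48°C and 2 min at 94°C, then 45 cycles of 30 s at 94°C, 30 s at 55°C and 40 s at 68°C, and finally 2 min at 68°C.
5. Sequence both sets of products.

If the universal primers read nearly every swab and miss no lineage, place your original order. Otherwise, buy the pool for the lineages it recovers.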